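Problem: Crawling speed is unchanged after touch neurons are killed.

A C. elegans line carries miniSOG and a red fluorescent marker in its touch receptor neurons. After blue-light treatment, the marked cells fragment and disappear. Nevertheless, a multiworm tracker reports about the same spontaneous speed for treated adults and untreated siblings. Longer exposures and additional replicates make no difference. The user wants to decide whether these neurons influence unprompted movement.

Possible cause: The untreated siblings may be impaired too. Touch neuron expression of miniSOG can reduce locomotion without any exposure, leaving little for ablation to remove. Experience differs among laboratories, and neither the mechanism nor the frequency is established, so diagnose your own stock as follows.

1. Obtain noncarriers with the same genetic background. These are the essential addition. Prepare treated and untreated plates of both genotypes, along with a mec-4 loss-of-function strain.

2. Assay hermaphrodites on a bacterial lawn. Using males or omitting food can conceal the lethargy. Protect plates from shaking, stray light, and temperature drift. Begin with 30 minutes of settling and 15 minutes of tracking.

3. Before anything else, calculate untreated carrier speed minus untreated noncarrier speed. Do not substitute a touch test, since a nearly normal response can coexist with defective crawling.

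4. Calculate treated minus untreated speed in noncarriers to obtain the effect of light. Subtract this from treated minus untreated speed in carriers to obtain the extra effect of ablation. Give every difference a confidence interval that reflects plate and day variation.

5. Match the outcome to an action.
   - If the mutant is not slow, correct the assay conditions before interpreting a null.
   - If untreated carriers are slow, draw no conclusion about the neurons. A contribution could be masked, but the insertion site or background could also explain the slowness. Repeat with an independent or more weakly expressing line.
   - If both carrier groups resemble noncarriers and the mutant is slow, the negative result is informative. With a normal baseline and no light effect, siblings are valid controls.

6. Verify the answer with reversible inhibition. Supply retinal to worms expressing ACR1 in the touch neurons, and compare movement under green light (about 520 nm) and red light (630 nm). Include animals lacking retinal and animals lacking ACR1, and confirm that this strain also moves normally before activation.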